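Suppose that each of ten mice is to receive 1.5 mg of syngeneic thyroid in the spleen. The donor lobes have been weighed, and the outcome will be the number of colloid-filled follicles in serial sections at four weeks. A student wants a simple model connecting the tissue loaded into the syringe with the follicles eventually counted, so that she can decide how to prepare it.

A hasty model based on oxygen diffusion alone would recommend 0.2 mm pieces, which tend to vanish. It overlooks both the return of perfusion in about two days and the injury caused by cutting.

The final count depends on how much tissue survives preparation. Treat a fragment as a cube of width d, damaged to depth t on every face. Its unharmed core has width d − 2t, so the unharmed share of its volume is (1 − 2t/d)³. At fixed total mass, that share applies to the entire dose.

Assuming t = 0.05 mm, a 1.5 mg dose retains about 0.19 mg of intact tissue at d = 0.2 mm, against 0.94 mg at d = 0.7 mm. The calculated advantage is fivefold.

Bleeding from the thin spleen sets the upper limit. Choose 0.7 mm and a 20G needle, whose roughly 0.6 mm bore passes deformable tissue. Use 0.5 mm and 23G if pilot mice bleed.

This mechanism is unproven and laboratories disagree on outcomes, so check the prediction by counting follicles from different sizes at equal mass.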